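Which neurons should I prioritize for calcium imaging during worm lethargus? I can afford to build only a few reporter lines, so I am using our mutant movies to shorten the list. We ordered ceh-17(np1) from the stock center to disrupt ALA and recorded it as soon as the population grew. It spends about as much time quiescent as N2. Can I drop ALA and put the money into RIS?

Keep ALA on your list. That stock carries fln-2(ot611), and this or another background variant hides a quiescence deficit that appears after outcrossing.

Genotype fln-2 in your mutant, controls and crossing males. Backcross to verified wild type, keeping np1 and losing ot611, then record the new line beside the stock and N2.

Also test whether longer motion bouts are followed by longer sleep, using a genotype-by-motion-duration interaction with bouts grouped by animal. That relationship is impaired in either background, so your current movies may already reveal a defect.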